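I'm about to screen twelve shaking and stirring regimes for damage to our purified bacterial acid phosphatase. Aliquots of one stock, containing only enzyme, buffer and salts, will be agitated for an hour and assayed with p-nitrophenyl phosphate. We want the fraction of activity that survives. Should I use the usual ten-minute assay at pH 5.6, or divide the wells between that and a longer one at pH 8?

Sorting candidates by an enzyme's rate under its favourite condition does invite caution, because the verdict may not carry over to other conditions. In inhibitor screens, a ligand can stimulate an acid phosphatase at pH 5.6 and inhibit it at pH 8, for unknown reasons, so both must be tested before it is rejected.

That trap requires a test compound in the reaction, however, and your treatments add none. You are just measuring how much working enzyme remains.

Use pH 5.6, and spend the spare wells on replicates. Start with 15 nM enzyme and 1 mM substrate, stay within the linear range, and stop 60 µL in 100 µL of 3 M NaOH. Read at 405 nm, subtract blanks and divide by the rate of an unshaken aliquot.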